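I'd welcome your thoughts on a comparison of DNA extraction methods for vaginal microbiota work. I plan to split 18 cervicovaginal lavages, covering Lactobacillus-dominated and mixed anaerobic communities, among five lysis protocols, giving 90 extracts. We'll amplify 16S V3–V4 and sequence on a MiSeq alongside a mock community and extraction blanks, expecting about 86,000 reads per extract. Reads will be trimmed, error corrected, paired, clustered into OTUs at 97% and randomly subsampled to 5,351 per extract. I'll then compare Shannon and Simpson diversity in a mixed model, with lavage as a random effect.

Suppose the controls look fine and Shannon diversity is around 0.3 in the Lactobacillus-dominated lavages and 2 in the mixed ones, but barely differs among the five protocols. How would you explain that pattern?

The natural reading is that diversity is set by the community in each lavage, and all five protocols recover it similarly. Could subsampling from 86,000 to 5,351 reads have hidden a protocol effect? It would have to discard taxa that contribute appreciably to these indices. Yet a taxon at 1% still yields about 54 reads, and one at 0.1% about five. Rarer taxa add little to Shannon and almost nothing to Simpson, and every protocol is sampled equally. The straightforward reading holds. One dominant Lactobacillus OTU gives about 0.3, several abundant anaerobes give about 2, and lysis protocol has little effect on alpha diversity in these samples.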